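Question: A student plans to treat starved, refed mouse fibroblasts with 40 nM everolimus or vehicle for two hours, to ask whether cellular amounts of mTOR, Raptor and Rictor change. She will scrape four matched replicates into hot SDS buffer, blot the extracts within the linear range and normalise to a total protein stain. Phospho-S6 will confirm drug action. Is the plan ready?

Model answer: Measuring subunits after an inhibitor raises the question of whether their signals depend on staying bound to one another. Where they do, recovery can change regardless of signaling. Thus brief everolimus lowers both Raptor and Rictor in mTOR immunoprecipitates, by an unknown mechanism, although phospho-AKT S473 is maintained.

That loss requires a step that separates bound protein from free protein, and this plan has none. Hot SDS dissolves the complexes, and each subunit reaches the gel whether or not it was attached to mTOR. The bands therefore report abundance, as intended. She should run the experiment as written.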